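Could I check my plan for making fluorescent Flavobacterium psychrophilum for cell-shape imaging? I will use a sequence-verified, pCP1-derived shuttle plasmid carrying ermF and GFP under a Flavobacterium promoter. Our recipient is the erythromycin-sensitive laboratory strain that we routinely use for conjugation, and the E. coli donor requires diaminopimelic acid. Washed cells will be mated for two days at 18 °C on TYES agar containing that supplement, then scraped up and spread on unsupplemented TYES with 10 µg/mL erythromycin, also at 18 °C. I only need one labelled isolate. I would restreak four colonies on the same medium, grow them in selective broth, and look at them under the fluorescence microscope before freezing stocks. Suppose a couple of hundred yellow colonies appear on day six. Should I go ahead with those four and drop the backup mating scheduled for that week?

Six days is an ordinary wait for this organism at 18 °C, particularly after mating and under selection, so the timing gives no reason to suspect the colonies. The temperature and medium suit the recipient, and the plasmid's parts do too. The pCP1 replicon comes from F. psychrophilum, ermF works in this group, and the promoter should be recognized. Some isolates are very poor recipients, but yours is one you already conjugate routinely.

Surviving donor is unlikely to account for the growth. It cannot keep building its wall without diaminopimelic acid, and the little carried over in the scrapings would not sustain it through restreaking. Yellow pigment also points away from E. coli. A yellow contaminant remains conceivable, but a couple of hundred colonies after a mating are much more simply explained by your recipient, and you will shortly be looking at the cells anyway.

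Could they be spontaneous erythromycin-resistant mutants? Colour would not distinguish those from transconjugants. However, the strain is sensitive, and such mutants should be rare compared with the yield you describe. More importantly, your next steps already test for what you need. Cells that merely persisted on a crowded plate should fail on restreaking or in selective broth, and resistant mutants would lack GFP. Any faint native fluorescence should be distinguishable from a label bright enough for imaging cell outlines. With a verified construct and only one good isolate required, four candidates leave a comfortable margin.

The remaining risk is that the label is too dim or disturbs cell shape, and the microscope will show you gross problems of either kind. A second mating with the same plasmid and strain would reproduce those problems, so it offers little insurance. If the four were simply unlucky picks, you would have many more on the original plates.

Yes, go ahead with the four and drop the backup. I think it very likely that you will get your isolate. Just keep the selection plates until the stocks are frozen.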